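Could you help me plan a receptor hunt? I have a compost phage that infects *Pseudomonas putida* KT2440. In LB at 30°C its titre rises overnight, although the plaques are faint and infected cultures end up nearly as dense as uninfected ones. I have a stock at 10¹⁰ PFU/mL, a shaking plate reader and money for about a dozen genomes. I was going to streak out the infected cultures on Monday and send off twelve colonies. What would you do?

Save the sequencing money until you can clear the parent. Your cells may display so little receptor in LB that sensitive survivors vastly outnumber the mutants. That appears to happen with LUZ24-like phages on *P. aeruginosa*, whose receptor, Psl, is scarce during exponential growth in LB. The evidence is narrow and other labs' results are mixed, so step 1 tests whether it applies to you.

1. Compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron. Start at 10⁵ CFU/mL, with and without phage at a multiplicity of infection (MOI) of 1, and follow optical density for 24 hours at your usual 30°C. Use cells in the growth phase you will later infect, because overnight cells can have a different surface.
2. Divide each infected curve's area by its control's. Choose a medium with a low ratio and visible clearing, and try others if neither qualifies. Keep the chosen medium for every remaining step, including precultures and agar. This choice matters most.
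3. Grow cells to OD600 0.5, dilute, and fill 90 wells, each with 10⁸ PFU in 200 µL total. Try 10⁴–10⁵ cells per well at first.
4. Seal and shake, allowing 36–48 hours in minimal medium.
5. Count the clear wells, K. With N cells per well, the mutant frequency is −ln(K/90)/N. Adjust N until K is 20–80. If every well grows, retest some survivors. Resistant ones suggest too many cells, while sensitive ones send you back to step 1.
6. Streak survivors from independent cultures three times, confirm resistance, and sequence them alongside the parent.
7. Measure free phage after ten minutes of adsorption at MOI 0.01. The parent should remove much of it, whereas a receptor mutant should leave nearly all.
8. Complement the candidate gene, and check that both adsorption and plaquing return.

Try all this before engineering a more susceptible host, since a changed background can alter which mutants you recover.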